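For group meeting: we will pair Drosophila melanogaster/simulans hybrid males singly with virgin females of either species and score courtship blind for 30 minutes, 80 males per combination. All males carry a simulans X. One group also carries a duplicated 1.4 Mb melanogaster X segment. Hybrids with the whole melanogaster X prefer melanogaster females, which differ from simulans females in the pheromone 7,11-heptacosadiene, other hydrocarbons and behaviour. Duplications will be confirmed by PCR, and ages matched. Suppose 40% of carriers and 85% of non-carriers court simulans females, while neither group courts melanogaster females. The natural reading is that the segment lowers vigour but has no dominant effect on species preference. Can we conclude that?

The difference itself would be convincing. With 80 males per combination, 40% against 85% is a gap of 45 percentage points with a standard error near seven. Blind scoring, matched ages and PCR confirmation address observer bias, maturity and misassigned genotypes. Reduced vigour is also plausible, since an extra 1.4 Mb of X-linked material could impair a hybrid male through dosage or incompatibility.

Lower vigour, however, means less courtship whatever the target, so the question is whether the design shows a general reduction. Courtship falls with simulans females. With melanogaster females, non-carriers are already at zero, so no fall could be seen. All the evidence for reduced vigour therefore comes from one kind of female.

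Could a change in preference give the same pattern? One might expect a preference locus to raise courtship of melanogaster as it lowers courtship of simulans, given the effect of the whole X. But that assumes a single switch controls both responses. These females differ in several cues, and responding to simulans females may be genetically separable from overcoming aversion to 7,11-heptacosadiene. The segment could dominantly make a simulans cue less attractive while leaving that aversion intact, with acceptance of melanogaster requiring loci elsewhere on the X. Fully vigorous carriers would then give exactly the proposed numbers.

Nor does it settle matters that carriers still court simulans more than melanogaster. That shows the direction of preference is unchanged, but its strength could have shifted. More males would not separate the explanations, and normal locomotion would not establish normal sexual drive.

The two zeros could also conceal a gain. Carriers might tolerate or even like 7,11-heptacosadiene, yet still refuse melanogaster females because of their other hydrocarbons or behaviour. So how would carriers respond to that pheromone on a female they otherwise accept?

Perfuming simulans females with the compound asks exactly this. I would divide each group of males between perfumed females and females treated with solvent alone, and compare the two rates within each genotype. Males that are simply sluggish should still favour the solvent-treated females. If the perfume deters non-carriers but raises courtship in carriers, the segment has changed preference, whatever it also does to vigour.

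Argument alone cannot say whether a single segment ever behaves this way. Experimental results indicate that it can, with pure melanogaster females still refused, although the evidence is thin. I would first try the perfume on a small batch of non-carriers, choosing a dose that reduces courtship without abolishing it, so that the new assay does not also sit at zero.

We therefore cannot conclude that the segment has no dominant effect on preference. It fails to overcome rejection of pure melanogaster females, and I would run the perfuming comparison before claiming more.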